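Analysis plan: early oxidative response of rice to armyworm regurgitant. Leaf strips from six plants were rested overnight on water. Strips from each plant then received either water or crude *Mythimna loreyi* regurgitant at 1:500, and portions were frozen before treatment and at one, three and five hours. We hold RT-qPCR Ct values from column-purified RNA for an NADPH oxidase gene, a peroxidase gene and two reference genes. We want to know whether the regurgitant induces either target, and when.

Crude regurgitant causes trouble when H2O2 is measured with luminol, because it suppresses the light and can conceal a real burst. Such measurements call for dialyzed material. Here the measurements are transcript levels in purified RNA, and no luminol reaction is involved. Crude regurgitant is a suitable treatment, so we will use a standard relative expression analysis.

1. We will inspect melting curves and the controls lacking template or reverse transcriptase, exclude failed reactions, and average the technical replicates.
2. We will confirm that primer efficiencies are close to 100% and that both reference genes are stable across treatments and times. If efficiencies differ appreciably, we will use efficiency-corrected quantities.
3. For each sample, we will calculate ΔCt as the target Ct minus the mean Ct of the reference genes. This adjusts for differences in input.
4. For each plant and time, we will calculate ΔΔCt as the regurgitant ΔCt minus the water ΔCt. Matching by time matters because cutting and floating can themselves change expression. The pretreatment samples will show how far the controls drift.
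5. We will test the mean ΔΔCt against zero with a two-sided t-test for each gene at each time after treatment, first checking for strong outliers. The plant is the unit of replication, and Holm's correction will cover the six tests.
6. We will report fold change as 2^(−mean ΔΔCt), transform the 95% confidence limits in the same way, and plot each plant's values over time.

We will call a gene induced at a given time if its fold change exceeds one and its adjusted P value is below 0.05. The conclusions will describe the transcriptional response to whole regurgitant at the times sampled.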